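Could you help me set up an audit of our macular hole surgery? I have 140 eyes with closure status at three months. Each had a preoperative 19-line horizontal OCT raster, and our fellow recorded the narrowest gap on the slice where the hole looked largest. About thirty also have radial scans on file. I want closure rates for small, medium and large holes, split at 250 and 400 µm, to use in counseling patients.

The natural first move is to bin the fellow's numbers, but that puts some holes a group too low. Minimum linear diameter is the narrowest gap in the hole's widest meridian, which lies off-horizontal about three times in four.

Start with the thirty eyes. On well-centered radial scans in the 1:1 µm display, choose the widest meridian and measure its waist parallel to the pigment epithelium, avoiding any operculum. Average the radial-minus-horizontal differences and check whether they vary with size. Expect roughly 45 to 50 µm, although that figure rests on limited evidence.

Add your offset to the raster-only eyes, except any shown to be round. Readings around 210 to 250 or 360 to 400 µm will probably move up. Individual differences scatter by about 60 µm, so list raw value, scan mode and probable group together.

Then calculate closure rates under both groupings. Use the unadjusted table when comparing with trials that measured horizontally, and do not assume the regrouped one predicts closure better, since that is unproven.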